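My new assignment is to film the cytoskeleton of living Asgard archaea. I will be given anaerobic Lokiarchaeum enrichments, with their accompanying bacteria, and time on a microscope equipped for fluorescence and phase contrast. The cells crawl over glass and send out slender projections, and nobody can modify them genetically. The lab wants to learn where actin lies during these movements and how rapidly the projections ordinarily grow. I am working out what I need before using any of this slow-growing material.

Ordinarily I would pick whichever probe best follows fast actin turnover in eukaryotes and take all my measurements from its movies. That fails twice here. Closely related probes behave differently in these cells, with FastAct_X and SiR-actin giving almost nothing while original FastAct shows bodies and moving projections. And the probe that works slows projection growth to around half its normal pace.

So I need SPY650-FastAct, without the X, to locate actin, plus a dye-free sample of the same culture for rates.

I will wait for late exponential or stationary phase, with target cells above a million per millilitre and above 20% of the population. The stock goes straight into the culture at 1:1,000. Both samples go into glass chambers that I load and seal without oxygen. I must leave out poly-L-lysine, because it hampers both crawling and extension. Staining takes a minimum of three hours, and I have no grounds for borrowing shorter mammalian timings.

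At the microscope I want anoxic gas, about 22 °C and a 640 nm frame every 10–30 seconds. With LEDs, 50 ms should do. The dye-free chamber gets phase contrast. For each movie I will hold the cell body fixed by alignment, draw kymographs along the projections and compute change in length over time. The unstained value is the one I report as native. Stained speed divided by unstained speed tells me the disturbance, which is worth measuring because the expected halving is only loosely established.

Before trusting the signal, I need to see dark bacteria and dark unstained cells. I will also treat spare aliquots with swinholide A, expecting arrest near 50 ng/ml and reduced but persistent fluorescence at 100–250 ng/ml. Cytochalasin B would tell me little, as it hardly affects these cells.

This recipe is unoptimised and comes from L. ossiferum alone. With another lineage, I would begin with FastAct, compare other probes if possible and keep the lowest dose that shows projections still moving.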